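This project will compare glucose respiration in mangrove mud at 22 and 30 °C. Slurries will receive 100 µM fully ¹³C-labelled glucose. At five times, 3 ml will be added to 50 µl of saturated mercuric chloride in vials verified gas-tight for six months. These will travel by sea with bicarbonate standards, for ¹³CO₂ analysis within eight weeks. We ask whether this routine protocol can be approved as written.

Most reviewers would ask about CO₂ leakage, but your seals are proven for much longer than the voyage. My concern is that biological catalysts will be shut in with their unspent substrate. Unless fully disabled, they go on consuming it, and the analysis credits their later work to the experiment. Nasal swabs pose a similar problem, because enzymes in the mucus can attack RNA during shipping. Collecting into a protease keeps the RNA stable for days, probably by destroying them.

In your vials, mud microbes could convert residual glucose to ¹³CO₂. The slower treatment will have more glucose left in its late samples, so it could catch up at sea and make temperature seem unimportant. Bicarbonate standards would look perfect throughout.

Your mercury dose, though heavy, does not always stop metabolism in seagrass sediment. I can only suspect the same of mangrove mud, so please add label to poisoned water from a live slurry and compare immediate readings with eight-week ones. If excess ¹³C rises, improve fixation or ship faster.

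In the experiment itself, immediately freeze an unpoisoned 2 ml aliquot at every time point, including zero, and keep it frozen until its labelled glucose is measured. Omit and report vials whose excess inorganic ¹³C exceeds six times the glucose loss by more than the combined measurement error.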